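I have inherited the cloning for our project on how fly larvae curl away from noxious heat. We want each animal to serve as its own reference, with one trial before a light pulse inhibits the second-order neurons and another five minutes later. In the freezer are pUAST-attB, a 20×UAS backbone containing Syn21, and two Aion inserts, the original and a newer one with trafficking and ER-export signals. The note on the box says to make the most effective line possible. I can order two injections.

An opsin that reaches the membrane more efficiently needs less expression, and the surplus can disturb behaviour while the lamp is still off. If I pair the newer insert with our most powerful backbone, I could spoil the very trial that serves as our reference.

My first choice is therefore the newer insert in pUAST-attB, whose five UAS repeats should suffice. For the second injection I will use 20×UAS, removing Syn21 as a precaution. Both go into attP2 so that position does not confuse the comparison. The backbones differ in other ways too, so I cannot attribute everything to repeat number.

Before trying the lamp, I will measure heat responses in retinal-fed larvae kept dark, in parental controls and in larvae without retinal. Any deficit sends me looking for stray light and then towards lower expression, however convincing the inhibition looks. I will keep the weaker line if it starts normally, stays inhibited at five minutes and resets. Support for this choice comes from a single circuit, so I need these measurements.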